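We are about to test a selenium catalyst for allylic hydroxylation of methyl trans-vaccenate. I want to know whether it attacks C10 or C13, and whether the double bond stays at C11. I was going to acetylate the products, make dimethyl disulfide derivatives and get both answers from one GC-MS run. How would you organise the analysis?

Hydrogenate a separate portion so that you can place the oxygen independently. Stir 3.0 mg with Adams' catalyst in ethanol under hydrogen for 10 hours at room temperature. Heat the product in 0.45 mL acetonitrile and 0.05 mL 5 N HCl for 4 hours at 75 °C, acetylate and methylate. Read the keto and acetoxy chains by GC-MS, ignoring deoxygenated ones.

Your single run may lose that information. With dimethyl disulfide, at least some trans allylic fatty acetates shed their acetate and become chiefly two isomeric mono(methylthio) thioethers. A selective catalyst could then look unselective.

React 1.4 mg of acetylated product with 0.1 mL dimethyl disulfide and 0.025 mL iodine in ether (60 mg/mL), allowing four days at room temperature. Work up with 5% thiosulfate and hexane. If masses 342 or 436 predominate over the bis adduct at 448, assign just the three-carbon allylic unit.

Within C10 to C12, oxygen at C10 means the bond stayed, and oxygen at C12 means it moved. Within C11 to C13, oxygen at C13 means it stayed, and oxygen at C11 means it moved. Score your catalyst on those combined assignments.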